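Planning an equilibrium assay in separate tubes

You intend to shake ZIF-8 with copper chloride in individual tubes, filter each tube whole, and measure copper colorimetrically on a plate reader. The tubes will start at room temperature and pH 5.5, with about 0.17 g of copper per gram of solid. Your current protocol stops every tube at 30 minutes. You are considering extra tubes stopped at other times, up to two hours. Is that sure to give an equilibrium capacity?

No. Extra tubes show whether copper has settled, but they cannot make it settle within two hours or keep it on the solid.

They are still worth adding. ZIF-8 can release part of the copper it first captures, so a lone 30-minute result can be roughly 20–30% above equilibrium uptake, even with matching tubes. Changing the detector does not alter that. Not every laboratory gets the same result, so establish what your material does.

1. Prepare triplicate tubes and a sorbent-free blank for each of 10, 20, 30, 75 and 120 minutes, and add a 24-hour set.
2. Filter each on schedule, record its pH and assay its copper.
3. If copper rises by more than the tube-to-tube scatter, refilter a late sample more finely. An increase that survives points to release.
4. Compute q = (C₀ − C)V/m from the initial and steady concentrations, liquid volume and starting solid mass.

Accept the two-hour value if it lies on a plateau that holds at 24 hours. If copper is still drifting, run longer or state the contact time beside the uptake.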